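Two-hybrid screens in yeast are meant to find which piece of a protein binds a partner. With beta-spectrin, fragments cut tidily between domains can all score poorly, because they keep one helix that probably hides the site. Cutting that helix away brings out strong binding.

Yeast display has a similar trap. A receptor carrying a short oily stretch from beside the membrane reaches the cell surface poorly, probably because it aggregates. Without the stretch, it displays much better. Each time, something retained makes a capable remainder look incapable.

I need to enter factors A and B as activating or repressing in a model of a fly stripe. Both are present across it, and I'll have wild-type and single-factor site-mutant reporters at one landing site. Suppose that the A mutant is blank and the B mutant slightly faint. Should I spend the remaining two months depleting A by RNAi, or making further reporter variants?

My blank construct would still contain B's sites, just as those fragments contain the helix. If A only shields the enhancer from B, I'd enter two positive terms, and the model would miss a repressor able to silence the stripe.

RNAi can't expose that error, because losing an activator and losing a shield both remove expression. I have to take away the suspected inhibitor, here by mutating its sites rather than shortening the fragment.

So I'll make the A-plus-B site mutant, sparing overlapping sites, and enter neither sign until all four reporters are stained together against a reference. If the stripe returns, I'll model B as repressing and A's sites as blocking that repression. If it doesn't, activation by A stays a reasonable working assumption.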